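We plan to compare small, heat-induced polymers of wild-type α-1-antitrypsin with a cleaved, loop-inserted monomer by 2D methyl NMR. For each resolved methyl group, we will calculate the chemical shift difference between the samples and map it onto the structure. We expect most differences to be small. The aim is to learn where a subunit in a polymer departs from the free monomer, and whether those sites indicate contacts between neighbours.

Each shift difference arises from two samples, so it reflects the preparation of the monomer as well as the structure of the polymer. Glu-C is the convenient protease for that preparation because antitrypsin does not trap it. However, it cuts at P5–P4, and its product differs from heat-induced polymer by up to a few tenths of a ppm in two clusters around the base of sheet A. Our map would make these look like contacts. They come from the cut site, since monomer cut at P1–P1′ by chymotrypsin overlays the polymer almost perfectly. The likely cause is that the inserted strand is four residues short after Glu-C cleavage, although the relocated chain end may contribute.

We will therefore proceed as follows.

1. We will incubate bovine chymotrypsin with antitrypsin at a 1:1.5 molar ratio overnight at 37 °C, then quench with protease inhibitors. Some protein will be lost as covalent complex, so we will prepare extra. The yield is uncertain, but enough for a 2D spectrum can be recovered.
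2. We will remove complex and uncleaved protein by anion exchange in 20 mM Tris, pH 8.0, with a 0–1 M NaCl gradient.
3. We will record monomer and polymer in the same buffer at 328 K.
4. If assignments are needed, we will obtain them on Glu-C-cleaved protein at 321 K, which requires no deuteration. We will transfer them between spectra recorded under matched conditions, beginning with peaks within 0.05 ppm in ¹H.
5. We will subtract each shift of the chymotrypsin product from the corresponding polymer shift and map the result. A difference seen only against Glu-C material will not count as a polymer feature.

The protease matters most to this analysis. All reported differences will use the chymotrypsin reference, and we accept the cost in protein.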